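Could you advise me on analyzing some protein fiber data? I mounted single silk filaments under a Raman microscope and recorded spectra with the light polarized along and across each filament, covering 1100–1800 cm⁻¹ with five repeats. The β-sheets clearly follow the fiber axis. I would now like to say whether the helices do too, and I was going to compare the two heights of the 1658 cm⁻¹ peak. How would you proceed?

I would extend that comparison to the helical bands near 1266, 1241 and 1416 cm⁻¹. Your 1658 cm⁻¹ peak can contain both α-helices, which scatter more in parallel polarization when aligned, and 3₁-helices, which do the reverse. Together they can give equal heights even when both follow the axis.

Fit each pair of spectra jointly over 1150–1750 cm⁻¹, keeping their relative intensities and sharing peak positions, widths and shapes. Use amide I components at 1640, 1658, 1671, 1684 and 1698 cm⁻¹, about six amide III components, and the 1416 cm⁻¹ band with its neighbors. From the heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥), taking uncertainties from your repeats and from refitting.

If P is near zero at 1658 but clearly nonzero at 1266 and 1416 cm⁻¹, the helices are oriented and probably of both types. Positive amide I with negative amide III suggests mainly axial α-helices, and the reverse suggests 3₁. Never rely on 1241 cm⁻¹ alone, since your β-sheets also polarize it. Write "consistent with random" only if every helical band is near zero with small uncertainty.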